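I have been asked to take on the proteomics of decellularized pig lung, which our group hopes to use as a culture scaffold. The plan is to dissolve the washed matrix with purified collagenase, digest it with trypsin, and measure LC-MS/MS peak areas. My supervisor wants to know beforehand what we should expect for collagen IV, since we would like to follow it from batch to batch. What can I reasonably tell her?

Collagenase treatment need not erase a collagen IV signal. In isolated retinal vascular basement membranes, it stays a leading component if the whole digest is analyzed. So I shouldn't predict a trace hit merely because of the enzyme. But lung scaffold includes plenty of other matrix, and I can't promise the retinal rank, share or chain ratio.

My main job is to keep the collagenase supernatant, since released collagen IV would leave with it. I'll reduce, alkylate and trypsinize everything, check for residue, and run pilot replicates. Then I'll calculate collagen IV area over total matrix area and note the chain ratio.

Because abundance matters to us, I'll search one digest both with trypsin specificity and with relaxed specificity plus hydroxyproline. If the share climbs substantially, I'll try the broader search or NC1 standards. If both are weak, I'll recheck for undissolved material and immunoblot the scaffold before calling the protein scarce.

I'll tell her to expect detection, that share may understate content, and that our batch baseline will come from the pilot.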